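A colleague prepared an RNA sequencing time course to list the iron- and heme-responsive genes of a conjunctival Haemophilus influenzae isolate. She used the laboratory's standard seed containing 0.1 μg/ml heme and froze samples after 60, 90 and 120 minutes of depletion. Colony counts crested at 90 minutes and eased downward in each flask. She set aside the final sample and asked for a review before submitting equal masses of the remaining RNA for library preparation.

The submission should wait until the seed culture has been corrected. Dropping the last sample assumes that trouble begins when counts fall. In heme-starved H. influenzae, total RNA and individual messages can already vary badly at peak counts, even when the subsequent loss is slight. Heme reserves probably run short before plating reveals it. Her 60- and 90-minute samples are therefore suspect too. Sequencing reads the same unreliable material that would defeat Q-PCR, and loading equal masses cannot restore its composition.

I recommend the following steps.

1. Grow independent seeds for two hours at 37°C in brain heart infusion with 10 μg/ml NAD and several heme levels, including 0.1 and 2 μg/ml. Raising seed heme to about 2 μg/ml is the change most likely to help.
2. Wash once in phosphate-buffered saline containing 0.1% gelatin. Inoculate about 2 × 10⁷ CFU/ml into broth with NAD, 150 μM deferoxamine and no added heme.
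3. Plate every 30 minutes through 180 minutes, well beyond her final harvest. Treat any reproducible decline as a warning about the earlier samples.
4. Compare total RNA and target transcript yields between cultures at every harvest, including 60 minutes.
5. Verify by Q-PCR that hitA, tbp1 and hxuC rise severalfold or more during depletion and fall when iron and heme return, with ompP2 unchanged. Use 2^(−ΔΔCt), where ΔCt is target Ct minus gyrA Ct and ΔΔCt is depleted minus replete ΔCt.
6. Make libraries from cultures given the lowest seed concentration that passes all these checks.

The onset and size of this RNA failure are poorly characterized, so her growth curve cannot identify a safe early harvest. The yield comparison must settle that, and must also confirm whether 2 μg/ml suits this isolate. If she later compares gene lists between strains, she should use one seed concentration that they all tolerate.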